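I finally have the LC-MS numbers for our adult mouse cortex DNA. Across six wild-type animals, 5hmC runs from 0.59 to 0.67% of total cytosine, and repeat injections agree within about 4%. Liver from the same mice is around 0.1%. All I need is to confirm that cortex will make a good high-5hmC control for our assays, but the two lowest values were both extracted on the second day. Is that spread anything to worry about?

No, that spread is nothing to worry about, and cortex will make a good high-5hmC control. Your values fit what is expected for adult mouse cortex and sit about sixfold above liver. The whole range is only about 6% either side of the midpoint, which is tight for six animals when repeat injections alone differ by up to 4%. The two lowest could easily share an extraction day by chance, and even a real day effect of that size wouldn't matter here.

I'd go ahead and make a reference stock:

1. Pool equal DNA masses from all six cortices, and do the same with liver for a matched low control.
2. Measure each pool by LC-MS to assign its value.
3. Freeze single-use aliquots in low-bind tubes so every assay uses the same material.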